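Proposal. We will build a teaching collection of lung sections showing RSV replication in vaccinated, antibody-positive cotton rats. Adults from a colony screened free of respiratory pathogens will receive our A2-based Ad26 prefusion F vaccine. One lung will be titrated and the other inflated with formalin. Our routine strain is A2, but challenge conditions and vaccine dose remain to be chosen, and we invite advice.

Review. Incidental infections spoiling the sections are unlikely, given the screened colony.

The difficulty is that every specimen must capture an immune response that exists but falls short. Where the slightest response stops a matched challenge, such specimens are rare, and pushing harder need not make them commoner.

With your routine strain, almost every seroconverter will be protected. Moving from 10⁵ to 10⁶ pfu won't fill the collection, and tends to add alveolitis that students could wrongly attribute to vaccination.

Please specify a heterologous challenge together with threshold dosing, since neither is enough alone. Vaccinate with 2×10⁵ to 6×10⁵ viral particles, preferring the lower end, after checking that about three quarters seroconvert with your lot. Give 10⁵ pfu of RSV B Wash 18537 seven weeks later and harvest on day five. Select sections only from animals with both prechallenge antibodies and culturable lung virus.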